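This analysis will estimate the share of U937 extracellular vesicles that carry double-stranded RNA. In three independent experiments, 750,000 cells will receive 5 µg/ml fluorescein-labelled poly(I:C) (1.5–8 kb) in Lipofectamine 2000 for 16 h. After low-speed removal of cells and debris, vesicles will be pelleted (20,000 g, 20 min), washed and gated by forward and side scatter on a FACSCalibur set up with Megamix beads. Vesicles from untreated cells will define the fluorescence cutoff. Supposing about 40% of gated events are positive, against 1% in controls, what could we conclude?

Your percentage depends on what else lands in the scatter gate. Lipofectamine 2000 and poly(I:C) form complexes that are typically hundreds of nanometres across and can aggregate further in medium. Many will survive low-speed clearing, pellet at 20,000 g and pellet again with each wash. They also scatter light in the range defined by Megamix beads, and each carries many labelled RNA molecules. Your untreated control contains none, so it only establishes background fluorescence.

There could easily be enough of them to explain the result. As a rough estimate, a 500 nm particle weighs 0.07 pg, so a single microgram of leftover complex represents over ten million particles. You are adding several micrograms of RNA per millilitre, plus lipid. If each of your 750,000 cells shed tens of detectable vesicles, the two populations would be of similar size. Complexes could also stick to real vesicles after release and make them look loaded.

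A further limit is that a FACSCalibur sees only the largest vesicles, which scatter much less light than polystyrene beads of equal diameter. Even a clean percentage would describe only that subset.

You could conclude that about 40% of gated particles contain the fluorescein label, but not that 40% of vesicles carry double-stranded RNA. Many of the positives, possibly most, are likely to be transfection complexes. Incubate the same labelled complexes in medium without cells for 16 hours, process them identically, and compare absolute positive counts. Then require a U937 surface marker such as CD45 on counted events, and add complexes to untreated conditioned medium to measure sticking after release. Labelled poly(I:C) without Lipofectamine would also be informative. Detergent lysis and RNase protection won't distinguish the two populations, because lipid complexes also dissolve in detergent and shield RNA.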